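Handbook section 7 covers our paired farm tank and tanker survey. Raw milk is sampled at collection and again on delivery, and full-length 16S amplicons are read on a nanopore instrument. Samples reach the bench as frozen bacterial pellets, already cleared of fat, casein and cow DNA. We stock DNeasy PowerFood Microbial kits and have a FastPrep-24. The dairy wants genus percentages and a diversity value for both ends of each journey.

1. Suspend each pellet in 450 µL MBL with 100 U mutanolysin and lysozyme (25 µg/mL final, our reading of an ambiguous dose). Shake at 350 rpm for 30 minutes at 37 °C. Even vigorous beating alone understates Staphylococcus, Streptococcus and Shannon diversity while giving normal amplicon yields. Long reads cannot restore unreleased DNA.
2. Add 10 µL proteinase K (12.5 mg/mL) and shake for 30 minutes at 55 °C. Longer digestion adds little.
3. Heat for 10 minutes at 70 °C, then beat in a PowerBead tube. Harder is not always truer, so first put a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium through this procedure. Try 10 seconds at 4 m/s and six 30-second runs at 6.5 m/s, iced halfway. Adopt whichever better reproduces its known composition.
4. Purify on the column and elute in 35 µL water. Omitting beads or column can cut amplicon yield severalfold.
5. Before starting the survey, compare profiles from replicate milk portions with and without digestion, because laboratories disagree about its benefit.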